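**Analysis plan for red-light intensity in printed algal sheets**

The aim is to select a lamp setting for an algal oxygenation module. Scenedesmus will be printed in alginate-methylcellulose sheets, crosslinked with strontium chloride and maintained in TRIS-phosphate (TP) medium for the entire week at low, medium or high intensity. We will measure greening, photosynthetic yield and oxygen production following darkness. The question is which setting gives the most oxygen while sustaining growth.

We first considered whether handling after crosslinking could obscure the effect of light. Strontium-crosslinked Scenedesmus passed directly into RPMI-based co-culture medium fails to grow and loses detectable yield within four days, despite a normal initial appearance. An intervening five minutes in TP prevents that outcome. Here TP is the culture medium from start to finish, so the sheets already enter it directly from the bath and require no additional soak.

The work will proceed as follows.

1. We will print three independent batches, each providing at least three sheets per intensity, with dimensions and starting cell density held constant.
2. Each sheet will be crosslinked for ten minutes in 70 mM SrCl₂. The bath will be removed and replaced with the TP used for culture.
3. Sheets will be assigned randomly to lamp settings within each batch. We will verify intensity at plate level and keep temperature and medium volume equal.
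4. On days one, four and seven, we will photograph the sheets under fixed lighting and measure yield after a fixed period of dark adaptation.
5. On the same days, we will record dissolved oxygen through a dark interval and subsequent illumination at the assigned setting. The initial slope after the lamp comes on will represent net oxygen production.
6. Sheets will be averaged within each batch and setting. The primary analysis will compare day-seven oxygen production across settings, with batch as a blocking factor, and report differences with confidence intervals.
7. Only contaminated or physically broken sheets will be excluded, and every exclusion will be listed. Low readings from intact sheets will remain in the analysis.

Differences among groups will be interpreted as responses to illumination. We will use ordinary direct transfer into TP and select the setting with the highest oxygen production among those that support continued greening.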